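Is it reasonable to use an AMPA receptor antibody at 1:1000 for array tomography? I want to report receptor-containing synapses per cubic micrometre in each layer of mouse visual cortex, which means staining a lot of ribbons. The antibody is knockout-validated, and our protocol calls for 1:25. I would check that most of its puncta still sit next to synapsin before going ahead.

You could end up reporting densities severalfold too low from a stain that passes your check. In mouse cortical arrays, some validated glutamate receptor antibodies place about the same proportion of puncta next to a presynaptic marker at 1:25 as at roughly 1:3000. Across that range, the number of synapses they detect falls by a factor of about two to eight.

Run 1:25, 1:125 and 1:625, plus a ribbon without the receptor antibody, and image the same layer in each. Convert each channel to foreground probability using its own mean and standard deviation, look for adjacent puncta within 0.6 × 0.6 µm, and threshold the final map at 0.9. Divide detections by tissue volume. Repeat with synapsin offset a few micrometres to see what chance produces.

Provided the proportion stays within about 15 points and well above chance, and the omission ribbon gives few detections, let density decide. Use the weakest dilution that maintains it for all layers, and stay at 1:25 if the count already drops at 1:125.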